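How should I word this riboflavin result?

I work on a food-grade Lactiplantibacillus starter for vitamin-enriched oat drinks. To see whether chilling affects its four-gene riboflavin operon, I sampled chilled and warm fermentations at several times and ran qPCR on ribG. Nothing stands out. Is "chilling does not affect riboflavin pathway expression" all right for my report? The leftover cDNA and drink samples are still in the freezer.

Best answer: For now, write "We detected no change in ribG, and the other genes may differ." Sharing a promoter doesn't guarantee matching RNA levels, because transcription can stop early and transcript segments can decay unequally. Its neighbors could have moved in either direction.

How often that happens is unclear, but you can check. Thaw the cDNA, amplify each remaining gene, and compare chilled with warm at every time point. Measure riboflavin per cell in the matching samples. Keep your original sentence only if the confidence intervals for all four genes rule out a change that would matter.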